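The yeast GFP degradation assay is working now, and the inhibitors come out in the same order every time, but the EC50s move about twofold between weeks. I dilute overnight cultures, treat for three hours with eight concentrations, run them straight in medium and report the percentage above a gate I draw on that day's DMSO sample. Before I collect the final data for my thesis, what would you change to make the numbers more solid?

I'd replace percentage above a gate with median GFP intensity. When a whole population shifts, the percentage depends on where the gate sits and how wide the peak is, so redrawing it can move the EC50 by itself. Gate singlets of similar size, subtract the median of an untagged strain, and normalise to DMSO and a saturating reference inhibitor on each plate. Try this on your existing files first, as it may remove much of the drift. If the histograms show two distinct populations, keep the percentage but set the gate by a fixed rule, such as the 99th percentile of DMSO.

Next I'd standardise growth, since yeast leaving an overnight culture vary in protein synthesis and drug sensitivity. Dilute to an OD600 of about 0.05, allow two doublings, and start treatment at the same density each time, around 0.2, so they remain in log phase throughout. Use one batch of medium, single-use compound aliquots and equal DMSO in every well.

Running live cells in medium also means treatment continues while the plate is read. If that takes more than about 15 minutes, stagger dosing to match the reading order. Putting the reference at both the start and end will reveal any drift. Fixation is an alternative for large runs, once you've checked that enough GFP signal survives. Keep detector settings fixed and run beads each session.

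Put the untagged strain through each inhibitor's dose series once too, because a fluorescent compound can give a reproducible, dose-dependent rise that looks like stabilised GFP. If it doesn't shift, one background value or gate is fine. If it does, subtract the untagged median at each matching dose, or set each dose's gate on untagged cells given that dose.

Check that your eight concentrations reach both plateaus, because a poorly defined top makes the EC50 wander. If they don't, use ten to twelve in threefold steps. Collect at least three independent experiments from separate colonies on different days, fit each with a four-parameter curve, and report the geometric mean EC50 with its 95% confidence interval.

Twofold variation with a stable ranking is quite normal for a cell assay, so do one pilot, lock the protocol and collect your data. If the compounds still drift together, also report potency relative to that day's reference.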